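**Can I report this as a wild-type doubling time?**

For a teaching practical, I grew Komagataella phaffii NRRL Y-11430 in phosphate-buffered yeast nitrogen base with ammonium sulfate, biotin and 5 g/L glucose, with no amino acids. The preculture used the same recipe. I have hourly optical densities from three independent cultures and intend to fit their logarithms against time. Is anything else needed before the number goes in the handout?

Yes, you can report it, and the standard fit is all you need.

Leaving out amino acids causes trouble when the supposed wild type is X-33. That strain has glycine in place of cysteine 557 in His4 and grows sluggishly unless histidine is supplied from the preculture onward. It also shares more than 70 other mutations with GS115. You used Y-11430, also called CBS7435, which is their unmutagenized ancestor and has intact HIS4. It is the preferred reference, and there is no reason to repeat your cultures with a supplement.

Subtract the medium blank and correct for any dilutions made to keep readings within the photometer's linear range. For each culture, plot the natural logarithm of OD against hours and select the straight section, leaving out the lag and the final slowdown. Its slope is µ, and the doubling time is ln(2)/µ.

Give the mean and standard deviation of the three doubling times in your handout, together with the strain, medium and temperature, so that students can reproduce the conditions.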